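A fly geneticist would naturally assume that cells lacking a stress reporter never mounted the response. But after prolonged, genetically induced killing in larval tissue, dying cells lose that reporter, probably through death itself. A shorter pulse with recovery reveals their response. Severe harm can thus erase its own evidence.

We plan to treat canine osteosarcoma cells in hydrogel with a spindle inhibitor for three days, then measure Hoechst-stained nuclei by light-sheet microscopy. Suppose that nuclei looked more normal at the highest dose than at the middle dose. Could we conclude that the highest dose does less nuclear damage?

Only objects that keep their signal are being judged, which favours the mildly affected. Like the long killing pulse, the top dose might hide its worst casualties and so appear gentler.

That needs testing in these cells. In renal carcinoma, concentrated FDI-6, a FOXM1 inhibitor, can leave about half the cells with no Hoechst-visible nucleus, an unexplained loss that dead-cell staining may miss. Before interpreting the doses:

1. Stain cell bodies with 2 µM calcein-AM for 30 minutes, alongside 4 µM ethidium homodimer-1.
2. Outline live and dead cells without using Hoechst.
3. Report fragmented and undetectable nuclei as fractions of all cells. If signal loss explains the pattern, the undetectable fraction should rise at the top dose.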